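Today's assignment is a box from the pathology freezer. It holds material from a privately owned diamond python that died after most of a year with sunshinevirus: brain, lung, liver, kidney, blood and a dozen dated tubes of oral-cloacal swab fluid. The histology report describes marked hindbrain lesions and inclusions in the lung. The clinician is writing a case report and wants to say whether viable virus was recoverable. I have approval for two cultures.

A quick culture of the two diseased organs could put "no viable virus" into print for a snake that had been shedding for months. In prolonged infection, neither brain lesions nor lung inclusions are a good guide to what will grow.

So I will start with those twelve tubes and run qPCR on a little of each. The highest load gets the first flask, however early its date, because the last swab before death may well be weaker. After vortexing and clarifying, I will put the fluid through a 0.45 µm filter and onto viper heart cells with antibacterial and antifungal cover. For the other flask, I will homogenise liver with kidney and clarify the mixture. Both need weekly passage, checks for syncytia and qPCR of the supernatant, with uninfected snake material run in parallel.

I should word the outcome cautiously. The evidence for this ranking is slim, and I do not know how well this box has been stored. If nothing grows, I will ask to try the next strongest swab. Even if a swab succeeds, the report cannot claim that the hindbrain contained live virus.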